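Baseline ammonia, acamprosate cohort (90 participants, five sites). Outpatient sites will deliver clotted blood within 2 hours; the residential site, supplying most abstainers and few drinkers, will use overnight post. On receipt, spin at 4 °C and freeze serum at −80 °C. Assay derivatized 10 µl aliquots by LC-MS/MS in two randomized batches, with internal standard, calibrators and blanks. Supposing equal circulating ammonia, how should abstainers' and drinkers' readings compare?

If this study produced a false difference with perfect calibrators and blanks, I would look at what happened before the tubes reached you. Ammonia keeps forming in drawn blood, as cells deaminate adenine nucleotides and glutamine and other amino acids break down. Clotting adds more. Your internal standard goes in afterwards, so the assay will accurately measure ammonia that was never in the participant.

That matters because the delay tracks the groups. Most abstainers' blood will sit on the clot overnight, while most drinkers' blood will wait two hours at most. Circulating ammonia is roughly 15–50 µM, and unchilled blood can gain very roughly several µM per hour. Overnight, that means tens of µM or more, comparable to or well above the true concentration. Cold spinning and freezing on receipt cannot undo it. Nor can adjustment for site reliably rescue the comparison, since site, delay and abstinence largely coincide.

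A difference between the two assay batches worries me much less. Randomization spreads both groups across them, and calibration should leave only a small shift that adds noise without favouring either group.

So expect abstainers to read higher than drinkers despite equal circulating ammonia, plausibly by twofold or more, with the highest and most variable values coming from the residential site. The few residential drinkers should read high too, which would help expose the artefact. Before collecting, switch every site to EDTA blood placed straight on ice, spun locally within about 15–30 minutes, with the plasma frozen immediately and shipped on dry ice. Record the time from draw to freezing, and include the outpatient sites in the change, since two hours on the clot also inflates ammonia. If the residential site cannot do this, leave its samples out of the ammonia comparison and compare abstainers with drinkers within the other sites.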